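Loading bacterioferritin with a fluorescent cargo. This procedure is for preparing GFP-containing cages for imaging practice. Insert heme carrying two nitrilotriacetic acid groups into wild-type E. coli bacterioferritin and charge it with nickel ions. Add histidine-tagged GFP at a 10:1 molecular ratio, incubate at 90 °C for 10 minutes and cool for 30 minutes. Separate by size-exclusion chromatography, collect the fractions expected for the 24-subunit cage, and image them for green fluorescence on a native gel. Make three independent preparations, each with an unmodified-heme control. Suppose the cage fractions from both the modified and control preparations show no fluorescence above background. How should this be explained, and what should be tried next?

The obvious reading is that the nickel-charged heme failed to capture the histidine tag, since the modified cages look just like the controls. That inference requires fluorescent GFP to have survived and reached the binding sites.

Ordinary GFP unfolds at roughly 75–80 °C, so 10 minutes at 90 °C should extinguish it, and aggregation makes recovery on cooling poor. Both preparations would then be dark whatever they contained. Access is also uncertain, because the heme's modified propionates face the cavity and folded GFP cannot pass through the pores.

Put GFP alone through the same heating and cooling, and compare it with an unheated sample. Immunoblot the cage fractions for GFP after SDS-PAGE to detect dark cargo. Then repeat the loading by dissociating the cages separately under reversible conditions, adding GFP as they reassemble at room temperature and near-neutral pH. Confirm cage recovery, and use an imidazole wash to remove externally bound GFP.

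Heat inactivation of the cargo is the most likely explanation, and these gels cannot tell us whether the modified heme works.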